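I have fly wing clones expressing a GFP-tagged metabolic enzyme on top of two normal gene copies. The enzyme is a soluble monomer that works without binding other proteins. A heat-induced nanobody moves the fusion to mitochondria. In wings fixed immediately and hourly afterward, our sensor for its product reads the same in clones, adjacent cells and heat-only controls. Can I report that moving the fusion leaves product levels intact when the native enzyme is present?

Flat readings like these arise when enough enzyme keeps working after the tagged molecules move. Native protein can fail to provide that cover when the target is a scaffold, because abrupt extraction may unravel shared complexes, even across cell contacts. Your enzyme works alone as a monomer, so there is no shared assembly through which trapping could disable the untagged molecules.

Go ahead with the ordinary comparison. Average clone and adjacent-cell readings within each wing, then report the paired difference and its confidence interval at each time. Your interpretation holds within the sensor's sensitivity.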